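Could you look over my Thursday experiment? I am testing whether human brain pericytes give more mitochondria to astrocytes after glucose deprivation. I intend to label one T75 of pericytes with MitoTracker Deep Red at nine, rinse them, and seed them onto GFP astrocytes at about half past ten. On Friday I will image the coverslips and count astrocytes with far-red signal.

Move the staining to Wednesday morning. Pericytes labeled an hour earlier still release dye, which lights up the astrocytes' own mitochondria and looks like transfer.

Stain the attached cells with 100 nM for 20 minutes at 37°C, rinse in PBS, and give five 10 mL medium washes. Most importantly, rest them for 24 hours in 12 mL dye-free medium. On Thursday, discard it, harvest, wash the pellet twice and seed.

Evidence for this timing is limited, so verify that astrocytes beneath these donors in a 0.4 µm insert remain unstained through Friday.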